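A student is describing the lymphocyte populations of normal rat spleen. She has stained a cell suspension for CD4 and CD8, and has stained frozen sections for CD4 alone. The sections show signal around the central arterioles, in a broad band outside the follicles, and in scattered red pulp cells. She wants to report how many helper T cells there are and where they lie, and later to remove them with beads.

**1. Can she report all CD4-positive lymphocytes as T cells?**

No, because that would overestimate them. Rats differ from mice in that most of their splenic marginal zone B cells display CD4. Nearly half of this large subset stains about as strongly as T cells, so a stricter brightness threshold will not help. She must add CD3 or TCRαβ and count cells positive for both that marker and CD4.

**2. Which cells account for the pattern in her sections?**

The periarteriolar signal comes mainly from T cells, the broad band from marginal zone B cells themselves, and the red pulp signal from macrophages and monocytes. Follicles should be largely blank. Co-staining with IgM or HIS57 will let her confirm the identity of the band.

**3. What would anti-CD4 beads remove?**

Along with CD4 T cells, they could capture half or more of the marginal zone B cells, sparing follicular cells. This is inferred from staining, so she should count each subset before and after separation. If removing all T cells suits her purpose, anti-CD3 avoids the problem.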